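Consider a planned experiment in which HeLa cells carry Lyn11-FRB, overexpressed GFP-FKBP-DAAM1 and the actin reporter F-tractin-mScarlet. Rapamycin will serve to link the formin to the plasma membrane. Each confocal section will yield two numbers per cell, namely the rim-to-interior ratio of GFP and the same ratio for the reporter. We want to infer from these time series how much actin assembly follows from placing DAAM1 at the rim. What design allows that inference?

Apply 500 nM latrunculin A together with 1 µM rapamycin, and measure assembly after removing the latrunculin. This design follows from how the signal arises.

As a rough model, write A = k × R, where A is the extra rim actin, R is the recruited formin and k is its effect per unit recruited. A small A implies a small k only if R is substantial. Yet the intact actin network confines DAAM1, leaving R near zero after an hour of rapamycin alone. A is then near zero whatever k may be.

Depolymerization lets DAAM1 reach the membrane and so raises R. One practical endpoint is a clear GFP rim with actin reduced to small foci, generally at 15–20 minutes. Sample frequently, because those foci persist for only about five minutes in rapamycin.

Assembly requires removing the inhibitor, so wash into latrunculin-free medium with 1 µM rapamycin and record at once. The reporter ratio now reflects ordinary recovery, B, as well as A. An identical pulse and washout without rapamycin supplies B alone. Subtract that control's ratio at each time after washout to obtain A.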